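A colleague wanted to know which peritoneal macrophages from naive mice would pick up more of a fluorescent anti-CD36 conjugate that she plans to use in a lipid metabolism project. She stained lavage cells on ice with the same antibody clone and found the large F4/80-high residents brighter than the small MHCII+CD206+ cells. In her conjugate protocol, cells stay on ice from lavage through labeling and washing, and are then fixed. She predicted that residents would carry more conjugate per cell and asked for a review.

Her prediction is sound. Cold CD36 staining becomes unreliable when it is used to predict what living cells will do in the warm. At 37 °C, naive peritoneal MHCII+CD206+ macrophages take up more BODIPY C16 than the larger residents despite staining more weakly, and MHCII-high cells gain surface CD36 within 20 minutes. For that question, intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts are better guides than surface brightness or size.

Her cells, however, remain on ice until they are fixed. Membrane traffic is largely halted, and there is no warm interval in which more receptor could appear. The conjugate will meet the same surface pool that her first stain measured, through the same epitope. She can proceed in the ordinary way.

1. Collect the lavage into cold buffer, count the cells, and put equal numbers in each tube.

2. Add Fc block and a fixable viability dye, so that Fc receptor binding and dead cells do not inflate the signal.

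3. Titrate the conjugate, then label at a saturating concentration on ice alongside antibodies to CD11b, F4/80, MHCII and CD206. Prepare single-color controls and a tube lacking only the conjugate.

4. Wash twice in cold buffer, fix, and acquire all samples with the same instrument settings.

5. Gate live single cells, then separate the F4/80-high residents from the MHCII+CD206+ population. Collect enough events to obtain a stable median for the rarer subset.

6. Subtract each subset's own background median from its conjugate median, since large macrophages tend to be more autofluorescent.

7. Compare the corrected values as pairs within each mouse.

She should report the result as conjugate bound per cell on ice. That claim needs no warmed aliquot, enzyme panel or transcript data, and she can expect the residents to be brighter.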